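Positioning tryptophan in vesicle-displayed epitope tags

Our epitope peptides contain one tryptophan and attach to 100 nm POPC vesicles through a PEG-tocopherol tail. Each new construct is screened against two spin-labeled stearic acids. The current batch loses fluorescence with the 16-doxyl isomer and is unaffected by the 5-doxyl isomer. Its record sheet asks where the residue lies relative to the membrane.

1. Leave depth unassigned. The 16-doxyl label probably visits the interface, so it can quench exposed residues.
2. Establish binding with di-8-ANEPPS vesicles, because unattached peptide mimics surface exposure.
3. Plot unquenched/quenched intensity against acrylamide concentration, with and without vesicles. Burial sharply lowers this slope by limiting access from water.
4. Record both emission spectra, because burial usually makes emission bluer and brighter.
5. Enter "surface" if bound peptide retains roughly 60% or more of its slope without those spectral changes. Enter "buried" only when strong protection and spectra agree, since either alone can mislead.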